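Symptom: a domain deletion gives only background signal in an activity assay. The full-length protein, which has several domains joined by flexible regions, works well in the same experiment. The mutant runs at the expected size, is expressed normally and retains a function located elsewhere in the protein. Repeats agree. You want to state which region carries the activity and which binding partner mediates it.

Tile the deleted interval and both flanks with small deletions, leaving no gaps. A large deletion can disable an intact neighboring element or mislocalize the protein, and your controls exclude neither. How often this happens is unclear, so report only an inactive mutant until you have checked.

1. Start with tiles of 10 to 25 residues and subdivide those that lose activity. Within compact folds, use surface substitutions instead, since any deletion may destroy structure.

2. Make nested truncations from both ends of one isoform to find the smallest active fragment. An active fragment lacking the suspected domain shows that the domain is not essential. Tag fragments before comparing potency, as they may lack your antibody's epitope.

3. Calculate retained activity as (mutant − empty vector)/(wild type − empty vector) within each experiment. Use replicate variation to tell partial activity from none.

4. Compare the two series. An inactive tile inside the interval supports the original assignment. If only a flanking tile is inactive and a fragment containing that flank works alone, reassign the activity there. If every tile remains active, use fragments to investigate redundancy, spacing or folding.

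5. Replace required segments with scrambled or unrelated sequence of the same length, especially between domains, because shortening alone can abolish activity. Do this even if every deletion across a linker fails. Preserved activity indicates a probable spacer, while lost activity suggests that sequence matters. Test each activity separately, since one linker can serve both roles.

6. Accept the map once replacements are tested and the required segment lies within the smallest active fragment. Check specificity too, because fragments can act in normally unresponsive cells.

7. Now compare partners' binding sites with the map. Disrupt different contacts with several small mutations, ideally confirming lost binding in your cells. Activity that survives lost binding argues against that candidate, but does not identify the true partner.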